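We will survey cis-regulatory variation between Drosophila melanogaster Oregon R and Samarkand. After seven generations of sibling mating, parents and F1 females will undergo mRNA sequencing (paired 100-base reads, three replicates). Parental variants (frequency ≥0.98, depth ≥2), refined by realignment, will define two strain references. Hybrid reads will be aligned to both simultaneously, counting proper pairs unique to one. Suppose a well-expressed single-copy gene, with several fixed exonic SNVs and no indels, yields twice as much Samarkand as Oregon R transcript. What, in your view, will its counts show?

The expectation is about two Samarkand read pairs for every Oregon R pair in the hybrids. Because both alleles share the same trans-acting factors in F1 cells, such an imbalance points to a cis-regulatory difference.

Mapping bias could distort this ratio if one allele matched the reference better, or if reads were credited to the wrong parent. That is a real concern with a single reference, where reads from the other strain carry extra mismatches. Here each allele has its own reference, and reads are compared against both simultaneously. A pair covering a fixed SNV matches its own parent better, while a pair covering none ties and is dropped, at the same rate for both alleles. The gene has no paralogues to attract reads and no indels to disrupt alignment. The depth threshold of two could admit wrong calls in weakly expressed genes, but a well-expressed gene will have far deeper parental coverage. Misassignment by sequencing error requires a particular wrong base at a diagnostic site, which should affect well under 1% of pairs. Even 1% swapping in each direction would only move the ratio from 2.00 to about 1.97.

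The straightforward expectation therefore holds. Roughly two thirds of the assigned pairs should be Samarkand and one third Oregon R, a log2 ratio near 1, with ordinary sampling scatter among the three replicates.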